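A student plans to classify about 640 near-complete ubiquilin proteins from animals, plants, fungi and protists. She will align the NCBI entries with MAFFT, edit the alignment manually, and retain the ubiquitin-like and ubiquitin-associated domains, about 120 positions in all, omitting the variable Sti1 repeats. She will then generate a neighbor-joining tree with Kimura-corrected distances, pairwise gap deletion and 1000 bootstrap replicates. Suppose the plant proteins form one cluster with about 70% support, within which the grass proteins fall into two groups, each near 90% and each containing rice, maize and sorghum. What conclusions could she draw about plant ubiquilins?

A ubiquilin's terminal domains spend their working lives binding proteasome receptors and ubiquitin, so they tolerate few substitutions and remain alignable while the central repeats drift. The retained positions therefore preserve comparable history, although 120 sites offer limited resolution of ancient branches.

Neighbor-joining could conceivably create the groupings, and bootstrapping would not expose a consistent bias. That would generally require saturated distances, strongly unequal rates or poorly overlapping sequences. Among grasses, these conserved domains should be far from saturation, and near-complete proteins leave pairwise deletion little to distort. Two groups near 90%, each containing the same three species, are much more readily explained by duplication, and another method would probably recover them. The deeper plant cluster is less secure, but it agrees with known organismal relationships.

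She can conclude that the sampled plant ubiquilins form a moderately supported group, consistent with descent from one ancestral gene, and that grasses carry two paralogous lineages. These most likely arose by a duplication before rice separated from maize and sorghum, with both copies retained in all three. Whether that duplication was specific to grasses depends on where other monocots fall, and the tree alone does not establish different functions.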